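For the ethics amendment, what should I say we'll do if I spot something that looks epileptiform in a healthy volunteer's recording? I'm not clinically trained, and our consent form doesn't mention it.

Say that you won't interpret it yourself, but will refer it to a named clinician. Get a neurologist or clinical neurophysiologist to agree first, and check whether your institution has standard incidental findings wording.

For the amendment, I'd write: "Recordings are not diagnostic or routinely screened. If a researcher notices a possible abnormality, they will inform the principal investigator and securely send a coded recording to [clinician] for review within two weeks. If follow-up is advised, the clinician will contact the participant and, with permission, their doctor. Any seizure will be managed under local emergency procedures."

Add to the information sheet: "This EEG is for research and cannot confirm or exclude any condition. If we notice something unusual, a specialist may review it and contact you. Follow-up could cause worry, and a diagnosis could affect driving, employment or insurance." Include consent boxes for review and contact, and a separate one for informing their doctor.

If you have already seen something, tell your principal investigator and ask the ethics chair now how to arrange review, since the existing consent doesn't cover it. Save the raw recording and timestamps, and avoid mentioning epilepsy to the volunteer before review, because artefacts and harmless variants often look epileptiform.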